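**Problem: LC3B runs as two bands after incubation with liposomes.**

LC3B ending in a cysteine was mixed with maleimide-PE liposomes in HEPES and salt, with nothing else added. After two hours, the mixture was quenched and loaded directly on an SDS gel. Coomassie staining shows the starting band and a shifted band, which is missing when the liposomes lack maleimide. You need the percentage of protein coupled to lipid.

**Solution:** Read the yield directly from this gel. A band shift can exaggerate lipidation when ATG7 and ATP are present, because they make soluble AMPylated LC3B that can run with the lipidated form. Your coupling is chemical and uses neither, so that intermediate cannot form, and there is no need to pellet the liposomes first.

Measure both bands within the stain's linear range and subtract local background. The percentage coupled is 100 × shifted band / (shifted band + starting band). Keep the maleimide-free lane as your negative control.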